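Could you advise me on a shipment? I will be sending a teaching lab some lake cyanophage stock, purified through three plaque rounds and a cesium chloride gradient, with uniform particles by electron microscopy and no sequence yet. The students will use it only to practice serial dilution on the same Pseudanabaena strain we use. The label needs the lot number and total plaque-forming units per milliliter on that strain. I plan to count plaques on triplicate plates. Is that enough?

Yes, count the plaques as planned and put that titer on the label.

Make a tenfold dilution series, plate a known volume of each dilution with the host, and include a host-only plate to confirm that the lawn grows evenly. Choose a dilution with well-separated plaques and average its three counts. Divide that mean by the product of the plated volume in milliliters and the dilution, expressed as a fraction. The result is plaque-forming units per milliliter. Send your plating conditions too, so that the class can reproduce the count.

Purification like yours can leave two dissimilar genomes in a stock, even within a lysate from one plaque, although only one cyanophage stock is known to behave this way. That matters when someone claims a single phage or credits a trait to a particular genome, and then sequencing has to come first. Your label states only how many plaques this lot makes on this strain. Each plaque counts once whatever genomes it holds, so ship the lot with its ordinary titer.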